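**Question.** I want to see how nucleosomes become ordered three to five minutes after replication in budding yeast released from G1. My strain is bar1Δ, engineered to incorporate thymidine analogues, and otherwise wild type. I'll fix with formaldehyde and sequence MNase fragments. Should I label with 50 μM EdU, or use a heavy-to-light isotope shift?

**Best answer.** Escape from alpha-factor arrest is the usual worry, but bar1Δ removes the protease that destroys the pheromone.

Feeding a probe into a process while timing it does risk changing its speed. Calcium waves, for instance, can slow when a pipette supplies the compound used to launch them, probably because it binds calcium. Similarly, EdU can trip the checkpoint and derail S phase in cac1Δ, so comparisons with that mutant call for isotopes and CsCl gradients throughout.

That problem needs a susceptible strain, however. Yours has intact CAF-1, and wild type tolerates this dose.

Use EdU. It recovers DNA about three minutes old, whereas density separation starts near five, when organisation is already about 90% restored. Release into 50 μM and sample closely in early S phase.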